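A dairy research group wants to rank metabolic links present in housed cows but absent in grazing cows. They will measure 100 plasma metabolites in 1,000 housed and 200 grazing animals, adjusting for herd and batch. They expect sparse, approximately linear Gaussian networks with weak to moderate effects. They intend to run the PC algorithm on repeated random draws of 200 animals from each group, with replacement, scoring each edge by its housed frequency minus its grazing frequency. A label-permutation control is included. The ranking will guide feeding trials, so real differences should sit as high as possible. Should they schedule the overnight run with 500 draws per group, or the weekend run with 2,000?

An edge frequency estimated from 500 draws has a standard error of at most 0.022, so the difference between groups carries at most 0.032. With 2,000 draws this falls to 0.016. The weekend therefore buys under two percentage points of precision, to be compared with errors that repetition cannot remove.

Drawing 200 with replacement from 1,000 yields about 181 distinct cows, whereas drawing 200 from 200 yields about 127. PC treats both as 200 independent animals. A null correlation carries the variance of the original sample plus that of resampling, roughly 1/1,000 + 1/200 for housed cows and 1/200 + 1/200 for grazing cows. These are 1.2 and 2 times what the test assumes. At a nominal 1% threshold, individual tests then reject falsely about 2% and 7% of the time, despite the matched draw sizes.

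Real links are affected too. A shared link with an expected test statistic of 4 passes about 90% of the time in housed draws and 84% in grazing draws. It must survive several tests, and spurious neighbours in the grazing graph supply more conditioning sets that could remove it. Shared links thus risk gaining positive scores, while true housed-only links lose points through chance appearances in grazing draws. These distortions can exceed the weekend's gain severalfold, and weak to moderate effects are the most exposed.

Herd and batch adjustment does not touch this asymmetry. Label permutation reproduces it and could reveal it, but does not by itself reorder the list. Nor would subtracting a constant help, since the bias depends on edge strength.

Yet comparability is only part of a good ranking, because a housed-only link must first be detected in housed cows. What does limiting those draws to 200 cost? A partial correlation of 0.15 has an expected test statistic near 2.1 with 200 animals and 4.8 with 1,000. At a 1% threshold, it fails most small draws and passes most full-size ones. However, a shared link of that strength would gain equally in housed draws while still being missed in grazing draws. Full-size draws lift both true and false candidates, and these sums cannot say which effect wins.

The guidance here is empirical and comes mainly from sparse linear Gaussian networks. When the links sought belong to the larger group, shrinking that group can lose more through missed differences than it saves in false ones. Simulating network pairs with known differences at these sample sizes, and ranking them under both schemes, would check that here.

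The group should use 500 draws per group, resampling 1,000 housed and 200 grazing cows with replacement, and time a few of the larger fits to confirm that the run finishes overnight.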